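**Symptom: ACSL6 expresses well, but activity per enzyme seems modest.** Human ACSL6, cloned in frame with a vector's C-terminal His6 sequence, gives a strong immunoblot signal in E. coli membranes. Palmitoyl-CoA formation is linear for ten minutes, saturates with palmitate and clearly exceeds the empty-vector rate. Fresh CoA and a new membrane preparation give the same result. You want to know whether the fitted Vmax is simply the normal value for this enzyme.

**Likely cause.** Suspect the position of the tag. ACSL6 with a short C-terminal extension can retain only about a tenth of the activity of an N-terminally tagged version. Its small C-terminal domain must close onto the main domain, and added residues probably interfere, although this is inferred from a bacterial structure. Fresh reagents cannot expose a defect built into the protein.

**Remedy.** The first step matters most.

1. Move the tag. Encode the start codon, six histidines, a short linker and ACSL6, then stop immediately. Confirm by sequencing that no vector residues follow.
2. Leave the N-terminal segment intact despite its predicted membrane anchor. Trimming it can change velocity or apparent substrate affinity.
3. Prepare membranes from the new construct, the original, untagged ACSL6 and empty vector. Never co-express them, because C-tagged protein can inhibit active enzyme, probably through mixed dimers.
4. Probe all samples with the same antibody to ACSL6 itself. Count the bands near both 70 and 140 kDa, as dimers survive mild SDS treatment.
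5. Hold Triton X-100 near 0.1 mM, below its critical micellar concentration of about 0.3 mM. At 1 mM, expect to lose about half the activity, reversibly on dilution. Titrate ATP within 1–20 mM, since 50 mM can inhibit strongly.
6. Vary palmitate, staying below 20% conversion. Compute (sample rate − empty-vector rate) / ACSL6 amount, and fit Vmax and Km for every construct.
7. Confirm that N-tagged and untagged parameters match before drawing conclusions about tissue. Otherwise, adopt the untagged values.

**Cautions.** Not all laboratories see the same effect. The tenfold estimate has a narrow basis, does not separate Vmax from Km effects, and may not apply to His6. Check your own penalty with the preparations above instead of rescaling old data. Published rates from other C-terminal fusions may share the defect, so they cannot validate yours.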